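Whenever several things feed one reading, dear colleague, attributing it all to one of them gives too large an answer.

X-ray scattering, for instance, registers the metal throughout a peptide aggregate. Calling all of it peptide-bound can badly overcount the ions on each molecule, probably because surplus salt collects there too. Chemists check by analysing washed material.

Dye coupled to a preparation of virus-like particles misleads in much the same way. The tube glows brightly, but stray membrane vesicles can own almost all of that glow, so one must examine which particles carry it.

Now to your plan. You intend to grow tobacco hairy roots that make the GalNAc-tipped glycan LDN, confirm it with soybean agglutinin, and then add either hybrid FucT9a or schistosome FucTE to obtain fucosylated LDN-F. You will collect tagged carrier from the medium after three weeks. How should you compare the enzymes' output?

If you reuse the lectin, its fading will be your pooled reading. Masked GalNAc is your target, while absent GalNAc is your salt or vesicles, padding the apparent yield. In Nicotiana benthamiana both enzymes suppress binding, but FucTE makes mostly LDN-F, whereas FucT9a makes less, plus substantial fucosylated terminal GlcNAc. I suspect the same in roots.

To find out, blot with anti-LDN-F, including a control without added fucosyltransferase. Blots won't give proportions, so also release the glycans, digest away unfucosylated branches, and compare mass spectra. Report LDN-F and the product 203 Da below it as separate shares.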